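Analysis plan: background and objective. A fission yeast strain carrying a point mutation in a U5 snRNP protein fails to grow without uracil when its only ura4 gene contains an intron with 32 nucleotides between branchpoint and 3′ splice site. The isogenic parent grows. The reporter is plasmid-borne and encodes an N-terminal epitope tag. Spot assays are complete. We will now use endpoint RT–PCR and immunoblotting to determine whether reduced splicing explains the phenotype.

Rationale. Reporters will be selected separately for each readout. Growth requires less product than a visible band does, so the 32-nucleotide construct may appear essentially unspliced in both genotypes.

Calibration. Spacings of 11, 17 and 22 nucleotides will be added without introducing a closer acceptor. All four constructs will undergo RT–PCR, immunoblotting, uracil selection and 5-fluoroorotic acid counterselection in both strains.

Selection rule. The molecular comparison will use a construct with parental product well above background and a clear reduction in the mutant, whether or not the mutant grows. The original construct is eligible on the same terms. The comparison will be repeated in fresh cultures, and the entire series will be reported.

Quantification. Exon-junction qPCR will be validated on intron-containing and intronless plasmids. Provided amplification is close to perfectly efficient, spliced RNA will be expressed as 2^(Ct reference − Ct spliced), using another transcript from the reporter plasmid as reference.

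Interpretation. If the efficient construct is detected but a test construct yields no spliced product in either strain, that comparison will be recorded as below detection and repeated with a stronger reporter.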